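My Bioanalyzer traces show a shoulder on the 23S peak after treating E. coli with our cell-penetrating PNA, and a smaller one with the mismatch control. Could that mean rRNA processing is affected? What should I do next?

It could, but I'd first suspect incomplete denaturation or conjugate bound to the RNA, especially as the mismatch does it too. The main 23S precursors are also only slightly longer than mature RNA, too close for a Bioanalyzer to resolve.

- Heat aliquots at 70 °C for two minutes, chill and rerun at equal concentrations. If the shoulder disappears, it was probably folding or loading.
- If you use Tat-PNA, hot formamide lysis (RNAsnap) may shift both 23S and 16S despite column cleanup. If that's your prep, try lysozyme on half a treated culture, and switch if the shoulder disappears.
- Add conjugate to untreated cells at lysis. A shoulder there means carryover, so wash pellets and try proteinase K plus phenol extraction.
- If none explains it, compare precursor with total 23S by RT-qPCR across the mature 5′ boundary, or use a northern if the shoulder is on the smaller side. Include an unrelated antibiotic giving similar growth inhibition, since stress alone can delay maturation.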